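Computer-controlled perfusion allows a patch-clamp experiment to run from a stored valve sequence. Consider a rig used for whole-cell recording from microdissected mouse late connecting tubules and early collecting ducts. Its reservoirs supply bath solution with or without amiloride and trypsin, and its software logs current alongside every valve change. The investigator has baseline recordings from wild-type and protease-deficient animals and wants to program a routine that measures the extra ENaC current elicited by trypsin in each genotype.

The routine should read at a fixed time and include mock runs. It is tempting to have the software wait for a steady current, but the trypsin response usually crests within 3–5 minutes and then decays, probably because channels are degraded. A late value therefore understates activation. Current in these segments also creeps upward without enzyme. This run-up inflates a simple ratio, especially when weak responders are given longer.

1. Supplement all trypsin-free reservoirs with 2 µg/ml soybean trypsin inhibitor to prevent premature activation by stray enzyme.
2. Program washout and reapplication of 4 µM amiloride in continuous two-minute cycles, and confirm that washout is complete.
3. For every cycle, compute ΔI as the current just before reapplication minus the blocked current.
4. Acquire two baseline cycles. The second, at −1 minute, is the reference.
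5. At zero, switch both lines to solutions containing 20 µg/ml trypsin. Take the main reading at +3 minutes and continue cycling beyond 5 minutes.
6. Run the identical sequence without trypsin in separate cells for each genotype and segment.
7. Compute R = ΔI(+3)/ΔI(−1) for all cells. Each treated cell's corrected effect is its R minus the mean R of its matching mock group.

Superimpose the treated and mock time courses. Proteolytic activation should appear as a fast rise distinct from the slow drift. Give absolute currents as well, since ratios become noisy at small baselines. Any cells from the late distal convoluted and early connecting tubule need their own analysis, because their baselines are several times larger.

This schedule derives from a single laboratory and has not been tested against plateau readings. Check the peak in pilot runs, particularly with another enzyme, dose, or preparation, and settle one time for all groups in advance. The output is trypsin-activatable current, which does not give the fraction of incompletely cleaved channels.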